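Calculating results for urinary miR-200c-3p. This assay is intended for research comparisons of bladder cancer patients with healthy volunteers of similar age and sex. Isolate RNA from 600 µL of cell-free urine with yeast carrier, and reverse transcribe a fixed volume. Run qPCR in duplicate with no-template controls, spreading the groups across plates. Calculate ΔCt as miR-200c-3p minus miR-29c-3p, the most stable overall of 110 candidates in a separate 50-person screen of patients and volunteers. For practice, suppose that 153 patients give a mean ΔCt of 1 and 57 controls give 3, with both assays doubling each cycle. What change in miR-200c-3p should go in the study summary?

I get a ΔΔCt of 1 minus 3, or −2, for patients against controls. A lower ΔCt means more target relative to the reference, and with both assays doubling each cycle, two cycles corresponds to a factor of four.

What I need to consider is whether the denominator moved. If miR-29c-3p were lower in patients, the ratio would rise without any change in miR-200c-3p. To account for the whole result, though, the reference would have to fall fourfold. It was the most stable of 110 candidates in a separate screen containing both patients and volunteers, and a two-cycle split between those groups would have counted heavily against it. Being best overall doesn't guarantee a group difference of exactly zero, but a residual shift of, say, 0.3 cycles would only move the estimate to roughly three- to fivefold. That would leave the conclusion intact.

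I also think about the fixed input volume, since urine concentration and RNA recovery vary. Both microRNAs come from the same extract, so those shared effects largely cancel in ΔCt. They limit what I can say about copies per millilitre, but they do not undermine the relative comparison.

I would write that urinary miR-200c-3p, normalised to miR-29c-3p, was fourfold higher in the 153 patients than in the 57 controls (ΔΔCt = −2). This is a ratio of geometric means, and I would add its confidence interval from the individual ΔCt values.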